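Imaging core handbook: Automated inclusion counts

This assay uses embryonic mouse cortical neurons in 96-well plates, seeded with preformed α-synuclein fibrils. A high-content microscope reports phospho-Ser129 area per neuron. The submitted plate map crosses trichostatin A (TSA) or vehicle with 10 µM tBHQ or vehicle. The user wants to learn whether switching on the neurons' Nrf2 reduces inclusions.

1. Qualify the activator before accepting the map. tBHQ can leave α-synuclein unchanged despite inducing Nrf2 targets, possibly because its oxidative stress encourages aggregation. Imaging more fields cannot fix that.
2. Prepare an astrocyte plate and an astrocyte-free neuron plate. Dose for 8 hours with 5, 50 and 250 nM CDDO-TFEA alongside 1, 10 and 50 µM tBHQ.
3. Assay astrocyte Srxn1 by qPCR, as Nrf2 is silenced in neurons. Assay neuronal Jun and 24–48-hour survival, as neurons are the vulnerable cells.
4. At matched Srxn1 induction, select an active dose with baseline Jun and full survival. This choice matters most, and usually favours 250 nM CDDO-TFEA.
5. Run the crossed design with 1 µM TSA for 8 hours, then activator for 24 hours. Expect about half the aggregate signal, in combination wells only.
6. Verify Nrf2, Hmox1 and Nqo1 induction, and loss of benefit in Nrf2 knockouts, to establish specificity. Check that Triton-insoluble protein falls while soluble and synaptic pools persist, because staining alone can mislead.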